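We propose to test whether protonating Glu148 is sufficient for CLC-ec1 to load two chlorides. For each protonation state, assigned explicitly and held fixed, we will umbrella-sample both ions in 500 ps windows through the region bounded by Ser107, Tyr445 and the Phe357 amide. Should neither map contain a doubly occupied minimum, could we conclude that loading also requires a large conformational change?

Reviewers will tend to question the glutamate's uncertain pKa, but that doesn't enter here, because both charge states are imposed. My reservation is that the ions bind partly to backbone, and nothing ensures that the attached side chain equilibrates. When a binding group has two slowly exchanging arrangements, a short simulation weights them by its own history. The error needn't cancel between two calculations, as each has a different history.

The relevant switch here is χ1 of Phe357. Simulations support double occupancy near −160° but not near −70°, a rotamer that has yet to be confirmed structurally. Windows that stray into the latter could lift the doubly occupied region in both maps. You would then invoke a large rearrangement to explain the poor sampling of a single bond. How protonation shifts this balance remains to be calculated.

The conclusion would therefore not follow. The proposal should state that Phe357 can control the map through its backbone, with no contact between ring and ion, and that leaving it free can remove a stable state. Please budget for four maps, with χ1 restrained near each rotamer in each protonation state, and process them separately. Don't compare their absolute heights, which have unrelated zeros. For both protonation states, add χ1 profiles at fixed empty, single and double occupancy, using 10° windows started from each rotamer. Before interpreting a missing minimum, check that it is missing in the rotamer that two bound ions favour.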